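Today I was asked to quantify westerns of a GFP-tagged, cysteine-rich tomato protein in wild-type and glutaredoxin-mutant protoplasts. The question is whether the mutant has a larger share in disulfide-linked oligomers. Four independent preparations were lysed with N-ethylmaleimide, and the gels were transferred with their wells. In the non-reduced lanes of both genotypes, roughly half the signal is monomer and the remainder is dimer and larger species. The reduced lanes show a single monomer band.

The existing lanes can answer this. Cysteine-rich proteins cause trouble when every non-reduced sample runs entirely as oligomer, because further crosslinks then have no monomer left to shift. That is when I would need graded, partial reduction to expose a difference. Here about half the protein is monomer in both genotypes, so the measurement has room to move either way.

I'll go ahead with the ordinary comparison. Using exposures in the linear range, I'll subtract background and calculate oligomer/(monomer + dimer + oligomer) for every non-reduced lane, counting any signal in the wells as oligomer. Then I'll take the mutant-minus-wild-type difference within each preparation and report the mean with a confidence interval across the four.

The collapse to one band with reductant supports disulfide linkage and lets me compare total expression from those lanes against a loading control. If the genotypes turn out similar, I'll report no detectable difference in the extracted oligomer share, within the precision of that interval. No additional gels are needed.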